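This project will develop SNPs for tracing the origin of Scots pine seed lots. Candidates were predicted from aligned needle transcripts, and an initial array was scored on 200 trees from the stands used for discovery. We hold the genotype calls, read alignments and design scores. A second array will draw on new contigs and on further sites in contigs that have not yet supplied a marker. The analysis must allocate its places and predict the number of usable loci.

**Classification.** Tested contigs will be recorded as polymorphic, monomorphic, failed or probably paralogous, the last meaning heterozygosity above about 0.9.

**Allocation.** New and failed contigs will share first priority, with failed oligo positions avoided. Monomorphic contigs will come last regardless of design score. Pooling all unproductive contigs would waste places, because failure is probably specific to one site, whereas the reads behind one false prediction can generate others along the contig. All candidates, including manual choices, will preferably have more than two minor-allele reads from different trees, although this favours common alleles.

**Forecast.** Let Y equal initial assay success multiplied by the polymorphic proportion of successful assays. Expected loci will be Y × (N + F + 2M/3), where N, F and M count assays on new, failed and monomorphic contigs.

**Verification.** The two-thirds weight has limited support and may not transfer exactly to pine. We will estimate both component rates in each category, with binomial confidence intervals, and rerank the categories before any further order.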